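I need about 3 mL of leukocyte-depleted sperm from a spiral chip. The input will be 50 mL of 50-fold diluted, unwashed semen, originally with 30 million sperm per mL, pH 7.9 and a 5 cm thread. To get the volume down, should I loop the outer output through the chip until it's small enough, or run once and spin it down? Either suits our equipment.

Best answer: Cell crowding is the usual worry with spirals, but your diluted input has only 0.6 million sperm per mL.

Look instead at the assumption that the sorting is finished after one pass, leaving only liquid to remove. Adding buffer to something ropy doesn't necessarily disperse it, and what remains can upset a separation even though the mixture pours like water.

In semen with your thread length, expect something like four-fifths of leukocyte-sized particles to follow the sperm at first, probably because leftover gel keeps them off the inner wall. The sperm stream looks fine. Spinning that output would simply pellet both together.

Use the loop. Its first one or two rounds mostly condition the fluid, and the subsequent ones do the cleaning. Four rounds take you through roughly 25, 12, 6 and 3 mL, provided that your chip splits the flow about equally and your dead volume is below 3 mL. Stay at the flow rate that works for washed cells and throw away each inner output. Chips differ, so rehearse with fluorescent 10-µm beads, counting after each round and watching for them to settle inward again, then confirm with leukocytes.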